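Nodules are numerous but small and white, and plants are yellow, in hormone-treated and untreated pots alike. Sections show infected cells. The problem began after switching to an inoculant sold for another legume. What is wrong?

The new inoculant is almost certainly the wrong symbiont for your legume. Rhizobia from another host can often form nodules and infect their cells yet fix little or no nitrogen. The nodules stay white because they lack leghaemoglobin, and the starved plant turns yellow and keeps making more. Since untreated pots are affected too, the hormone is not the cause.

I would do the following.

1. Go back to the original inoculant, or buy a fresh one that names your species on the label. Check the expiry date, store it cool and apply it at the label rate just before sowing.

2. Restart with surface-sterilised seed, fresh or autoclaved medium, and bleached, well-rinsed pots and trays. The ineffective strain will otherwise carry over and compete for nodule sites.

3. Confirm the diagnosis alongside the new run, with four or five pots each of the correct inoculant, the suspect one, no inoculant, and the suspect one plus about 5 mM nitrate. Give each pot its own saucer and avoid splashing between them.

4. Cut nodules open at about four weeks. Pink interiors and green shoots with the correct inoculant, against white nodules and yellow shoots with the suspect one, settle the matter. The nitrate plants should be green and the uninoculated ones free of nodules.

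For a quicker check, feed nitrate to a few of the yellow plants now. Greener growth in about a week confirms nitrogen starvation. This will also rescue plants you need for seed, whereas reinoculating heavily nodulated roots is slow and unreliable.

If the correct strain also gives white nodules, check that the feed supplies molybdenum, iron, phosphorus and sulphur, that the pH is about 6 to 7, and that the pots are not overheating.

Keep the affected runs separate from your earlier data. Even their total nodule counts are not comparable, because failure to fix nitrogen itself raises nodule number.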